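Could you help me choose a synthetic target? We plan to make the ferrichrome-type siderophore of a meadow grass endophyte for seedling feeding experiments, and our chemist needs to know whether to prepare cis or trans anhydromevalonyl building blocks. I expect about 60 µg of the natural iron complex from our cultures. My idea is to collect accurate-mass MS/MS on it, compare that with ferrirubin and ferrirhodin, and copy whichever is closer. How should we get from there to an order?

Take the iron out before making that comparison. The complexes do not appear to fragment differently by geometry, so the closer match could send your chemist after the wrong isomer.

Start with a portion, since recovery isn't established. Heat the aqueous complex with 8-hydroxyquinoline at 60 °C for 30 minutes, extract five times with chloroform, and purify the aqueous phase by C18 HPLC. Fragment [M+H]⁺ at a resolving power of 100,000, running desferrirubin and desferrirhodin at identical settings.

Desferrirubin, the trans standard, loses an internal hydroxyornithine (130.074 Da) while keeping its acyl groups. Don't confuse this with acyl plus water (130.063 Da). Desferrirhodin, the cis standard, mainly sheds acyl groups in steps of 112.052 Da. Both show acyl loss, so that alone cannot choose your target.

Tell your chemist that a match is provisional, as the pattern isn't established for other cis compounds or molecules with mixed chains. If the standards differ clearly and yours matches one, order that building block for a small first synthesis. Otherwise, hold the order and purify about a milligram for NMR.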